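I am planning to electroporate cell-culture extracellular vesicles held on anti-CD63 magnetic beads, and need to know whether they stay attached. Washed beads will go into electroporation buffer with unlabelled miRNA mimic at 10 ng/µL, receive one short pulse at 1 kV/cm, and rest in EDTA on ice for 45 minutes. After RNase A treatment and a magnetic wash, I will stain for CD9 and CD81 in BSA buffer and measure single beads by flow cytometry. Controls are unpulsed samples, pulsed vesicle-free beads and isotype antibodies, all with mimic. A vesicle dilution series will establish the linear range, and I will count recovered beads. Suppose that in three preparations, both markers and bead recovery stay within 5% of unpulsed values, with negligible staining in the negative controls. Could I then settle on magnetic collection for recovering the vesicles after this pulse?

An unchanged signal is only reassuring if losing vesicles would have lowered it. Heavily loaded beads or limiting antibody could hide a loss, but your dilution series addresses that, provided the samples sit within its linear range. Counting recovered beads covers the other route, in which each bead stays bright but many never reach the magnet. CD9 and CD81 also give you two readings that do not rely on the capture epitope.

Could the pulse create signal that replaces what was lost? Electroporation can release metal from electrodes and precipitate RNA, producing particles that are easily mistaken for vesicles or loaded cargo. Your mimic is unlabelled, though, so a precipitate would have to trap antibody or fluoresce to mislead you. Pulsed vesicle-free beads and isotype controls contain the same mimic and would reveal that. With those negative, and single-bead measurement excluding clumps, there is little room for this explanation. It would also have to compensate almost exactly for losses in both markers across three preparations.

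There is little physical reason to expect detachment either. At 1 kV/cm, the voltage induced across the membrane of a 100 nm vesicle is only around ten millivolts, and one short pulse should cause little heating. Each vesicle is probably held by several antibodies, whose binding should tolerate cold EDTA and RNase. Any vesicles that let go and rebind during the rest are still recovered, which is what you need. Since you measure after the magnetic wash, the test includes the collection step you intend to use.

These markers cannot show that the mimic entered the vesicles or that every membrane stayed sealed, but those are separate questions from choosing how to collect them. For that choice, agreement within 5% in three preparations is good evidence that the pulse causes no loss of practical importance. With that result, I would confidently settle on magnetic collection for these beads, this buffer and this pulse, without adding further controls.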